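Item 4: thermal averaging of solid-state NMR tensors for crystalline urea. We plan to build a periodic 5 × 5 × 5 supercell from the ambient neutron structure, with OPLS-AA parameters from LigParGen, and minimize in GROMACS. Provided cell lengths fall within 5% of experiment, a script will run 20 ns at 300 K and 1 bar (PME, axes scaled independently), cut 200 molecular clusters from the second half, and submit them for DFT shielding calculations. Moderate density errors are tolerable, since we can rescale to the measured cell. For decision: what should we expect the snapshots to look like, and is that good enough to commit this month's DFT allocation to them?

The only test standing between this force field and your DFT allocation is a minimization, which finds a nearby local minimum. Starting from a symmetric neutron structure, many forces cancel, so the cell could pass within 5% even if that packing is unstable at 300 K.

Urea gives reason to take that seriously. Its tetragonal crystal is fairly open and depends on directional hydrogen bonds, with each oxygen accepting four. LigParGen supplies generic OPLS-AA terms and fixed charges aimed mainly at liquids, with no guarantee of preserving this arrangement. Given thermal motion and independently scaling axes, the molecules could rotate, repack or lose order well before you start sampling at 10 ns. PME handles the long-range electrostatics properly, and 250 molecules should be adequate for local motion, but neither corrects a model that prefers the wrong structure.

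Suppose the averaged tensors come back with reduced anisotropy and shifted principal values, as you would expect from thermal motion. A rearranged or partly disordered solid could give the same thing. If they instead barely differ from the static values, that would not vindicate the snapshots either, because much of the shielding is set within the molecule. Rescaling fixes the density, but it cannot turn molecules back or restore their hydrogen-bond partners.

I therefore would not count on snapshots of the experimental crystal gently vibrating. Distorted or disordered packing is a substantial risk, although only the dynamics can show whether it happens, and that is cheap compared with 200 cluster calculations.

Run the MD with automatic submission switched off, and compare the second half with the neutron structure. The a and b lengths should remain equal on average, the carbonyls should stay antiparallel along c, and each oxygen should retain its four hydrogen bonds. If that order survives, rescale and submit. If it does not, switch to a force field suited to crystalline urea and require the same of its trajectory. Until one passes, hold the allocation.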